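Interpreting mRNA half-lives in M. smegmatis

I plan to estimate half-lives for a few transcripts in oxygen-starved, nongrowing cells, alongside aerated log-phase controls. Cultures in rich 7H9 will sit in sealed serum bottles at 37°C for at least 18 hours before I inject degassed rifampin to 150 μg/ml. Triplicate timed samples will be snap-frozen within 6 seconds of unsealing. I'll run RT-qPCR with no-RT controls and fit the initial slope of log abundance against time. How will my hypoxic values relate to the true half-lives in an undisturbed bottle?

Your hypoxic values should be reasonable estimates of the half-lives in an undisturbed bottle, and they will probably be several times longer than those in log phase. Degassing the drug avoids reaerating the culture, and 6 seconds of air exposure allows very little decay of transcripts that last for minutes.

The reading would fail if rifampin left substantial transcription running in the nongrowing cells, because replenishment would look like stability. Such cells are famously hard to kill with antibiotics, and they may take up drugs more slowly. Surviving rifampin is different from transcribing in its presence, however. The drug enters passively and binds the same RNA polymerase whether or not the cell is growing, with no need for oxygen or metabolic activation. Your 150 μg/ml is also well above the inhibitory concentration for M. smegmatis. For scale, if 10% of synthesis persisted, the initial slope would be about 10% too shallow. Mimicking a fivefold stabilization would require roughly 80% to persist, which is implausible at this dose.

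Slower entry, together with polymerases finishing their transcripts, could produce a short shoulder before decay starts. That would occupy little of a slow hypoxic time course, and you can fit the first linear decline after it.

The straightforward interpretation therefore holds. Calculate each half-life as ln 2 divided by the magnitude of the natural-log slope, and read longer hypoxic values as slower mRNA degradation.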